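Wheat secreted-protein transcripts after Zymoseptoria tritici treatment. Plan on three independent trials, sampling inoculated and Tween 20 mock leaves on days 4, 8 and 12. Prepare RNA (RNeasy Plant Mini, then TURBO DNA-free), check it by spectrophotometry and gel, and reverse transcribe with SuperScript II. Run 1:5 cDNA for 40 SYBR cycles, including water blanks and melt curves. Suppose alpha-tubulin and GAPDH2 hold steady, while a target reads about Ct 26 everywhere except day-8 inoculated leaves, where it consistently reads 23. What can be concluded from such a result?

Relative RT-qPCR works most simply on RNA from one organism, with a distinguishable target and negligible genomic template. Infected wheat needs checking against each of those assumptions.

The leaves contain fungal as well as plant RNA, so heavy colonisation could dilute the wheat transcripts. However, Z. tritici biomass is generally low at day 8, normalisation to wheat references corrects for dilution, and both references hold steady. Wheat is also hexaploid, and similar homoeologues can share a melt peak. That limits which gene copy can be credited, but does not undermine an increase in their combined signal.

Residual genomic DNA would escape the water blanks and could give the correct melt peak. Yet Ct 26 typically represents, very roughly, hundreds to thousands of templates. Wheat's genome is so large that supplying these would take nanograms of DNA per well, an implausible carryover after column purification, TURBO DNase and dilution. To create Ct 23, DNA would have to supply seven times the baseline signal, specifically in day-8 inoculated samples, across three trials. A uniform background would instead shrink the apparent induction. A no-reverse-transcriptase reaction would document its absence, but contamination is not a credible explanation for this pattern.

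With steady references, the three-cycle shift gives a ΔΔCt of −3, so the target transcript is about eightfold more abundant in inoculated leaves than in matched mocks on day 8, assuming near-doubling per cycle, or about sevenfold at 90% efficiency. The lack of a difference on days 4 and 12 indicates a transient response to inoculation, although the true peak could lie between sampling days. Unless the primers are copy-specific, the result applies to the amplified homoeologues together. It identifies an infection-responsive transcript, without yet showing increased protein secretion or a role in resistance.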